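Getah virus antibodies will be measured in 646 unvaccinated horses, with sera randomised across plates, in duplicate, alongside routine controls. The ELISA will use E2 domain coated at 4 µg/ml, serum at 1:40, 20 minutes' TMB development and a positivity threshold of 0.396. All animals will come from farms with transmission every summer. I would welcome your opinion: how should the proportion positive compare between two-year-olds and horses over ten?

Your comparison rests mainly on how many mosquito seasons each horse has lived through. Two-year-olds have had about two, while horses over ten have had at least ten. Maternal antibody is long gone by two, there is no vaccine antibody, and infection-induced IgG generally lasts for years, with opportunities for boosting each summer.

I did consider whether the handling could blur this against a fixed threshold. Adsorption to plastic can hide some E2 epitopes, but it does so for every serum. Washing removes weakly bound antibody as well as background, and TMB develops faster in a warm room or with a late stop. A drift of, say, 10 to 20% would reclassify sera reading roughly 0.33 to 0.50, leaving clear positives and negatives alone. Because you randomise across plates, both ages share that drift, and your duplicates and controls should expose a bad well or run. It could shift the percentages a little, but would have to be gross to erase the age difference.

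The serum itself deserves a thought, since at 1:40 some IgG can stick to the plastic, blocker or antigen impurities, and older horses may have somewhat more background. Randomisation would not remove that. However, it would have to push a large share of uninfected older horses over 0.396 to rival the effect of eight or more extra summers, which is unlikely with a reasonably set threshold.

I would expect a clearly higher proportion positive among horses over ten. As a rough illustration, a 20% annual infection risk gives 36% positive after two seasons and about 90% after ten. The actual gap depends on local transmission, and would narrow if most horses were infected in their first summers. Run the assay as planned and read the rise with age as cumulative exposure.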